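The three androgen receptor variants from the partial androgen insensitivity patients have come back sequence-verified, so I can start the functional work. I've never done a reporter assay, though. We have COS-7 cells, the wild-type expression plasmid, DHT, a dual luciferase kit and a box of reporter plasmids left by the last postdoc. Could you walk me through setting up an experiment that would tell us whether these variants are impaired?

Compare each variant with wild type across a full DHT dose range, because partial insensitivity variants often look normal at saturating hormone. Look in the box for an androgen-responsive firefly reporter, ideally a tandem ARE construct (MMTV-luc is an option but can have high background), plus a Renilla control such as pRL-TK. Sequence the inherited plasmids, then run a wild-type pilot with vehicle and 0.1, 1, 10 and 100 nM DHT, aiming for at least tenfold induction at 10 nM. The promoter affects how much hormone you need: a natural PSA reporter can be almost silent at 1 nM, where a tandem construct responds well. This may not hold in every lab, so choose from your pilot.

Seed about 50,000 cells per well in 24-well plates in phenol red-free DMEM with 5% charcoal-stripped serum, since ordinary serum contains androgens. The next day, use a lipid reagent to transfect each well with 25 ng receptor plasmid, 250 ng reporter and 10 ng Renilla, made up to 500 ng with empty vector. Prepare one master mix per receptor, and include a no-receptor control.

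The following morning, add fresh medium containing vehicle or 0.001 to 100 nM DHT in tenfold steps, in triplicate. Dose from 1,000-fold ethanol stocks kept in glass, so every well gets 0.1% ethanol. After 24 hours, rinse with PBS, shake in 100 µL passive lysis buffer for 15 minutes, and read 20 µL in a white plate following the kit instructions. If pilot induction is poor, try 5 to 50 ng receptor or another reporter.

Divide firefly by Renilla, checking that DHT does not shift Renilla much, and express results as a percentage of that day's wild-type maximum. Fit EC50 and maximum, leaving the slope free, for at least three independent transfections, adding half-log doses around the midpoint. Wild-type EC50 is often around 0.1 to 1 nM but can be several nanomolar or more, depending on the reporter. A higher EC50 than wild type suggests impaired hormone binding or retention, while a lower maximum suggests defective DNA binding, transactivation or expression, so run an AR western alongside.

If a variant looks normal, try less receptor, since overexpression masks mild defects, and a second promoter such as probasin, with its own wild-type dose curve. For ligand-binding domain variants, an N/C interaction assay can reveal defects that these reporters miss.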